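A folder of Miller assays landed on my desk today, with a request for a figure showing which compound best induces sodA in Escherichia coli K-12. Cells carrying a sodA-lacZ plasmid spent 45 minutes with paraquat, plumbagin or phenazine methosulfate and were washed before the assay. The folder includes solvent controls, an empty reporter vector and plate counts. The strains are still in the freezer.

I could divide treated by untreated units this afternoon, but that assumes the reporter survives all three compounds equally well. They all generate reactive oxygen, which can inactivate β-galactosidase and may slow translation. The best inducer could finish last simply by doing the most damage.

Would anything in the folder warn me? Solvent controls never meet the oxidant, the empty vector makes almost no enzyme, and plate counts only show survival. Washing repairs nothing. The published evidence for inactivation is thin, and our doses may be harmless, so I need to check.

First, I will incubate extract from untreated reporter cells with each dose or its solvent for 45 minutes, alongside compound-only blanks. Mercaptoethanol goes in only at the assay, or it could quench the effect. Retention is treated activity over solvent activity.

Next, I will treat cells carrying a constitutive fusion and measure both activity and lacZ mRNA, since even that promoter might respond. If activity sinks relative to message, there is interference. A loss beyond replicate scatter in either test means lowering the dose and retesting, or moving all three compounds to quantitative RT-PCR.

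For the figure, I will grow at least three independent cultures and take RNA and extract from the same flasks. I will measure lacZ, native sodA and 16S rRNA, confirm that 16S holds steady, and run reactions without reverse transcriptase to catch plasmid DNA.

ΔCt is target Ct minus 16S Ct. Provided amplification is nearly perfect, mRNA fold is 2^(ΔCt control − ΔCt treated). Enzyme fold is treated over control specific activity after subtracting background. I will plot both and follow the mRNA if the orders differ.

I must not divide the old folds by retention to rescue them, because exposure in a tube differs from exposure in a cell. Nor can I blame every gap on damage, since pre-existing LacZ compresses induction and plasmid promoters can behave differently from chromosomal ones.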